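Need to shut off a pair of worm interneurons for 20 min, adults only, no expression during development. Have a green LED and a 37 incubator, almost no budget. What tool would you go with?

I'd use the histamine-gated chloride channel HisCl1, switched on by heat shock FLP. Histamine is cheap, worms don't use it as a transmitter, and it easily holds neurons silent for 20 minutes without light or retinal.

Put an FRT-flanked stop cassette between your interneuron promoter and HisCl1::SL2::GFP, and coinject FLP under hsp-16.2. Heat shock young adults for about an hour at 33 to 34°C and test the next day. If your incubator is fixed at 37°C, try 30 minutes on sealed plates and check survival. Confirm that GFP is absent beforehand and present in both cells afterward.

Add histamine dihydrochloride to 10 mM in cooled NGM before pouring. Allow 10 to 15 minutes on these plates for silencing to develop, then run your assay on histamine too. Recovery takes an hour or two off the drug. Include heat shocked transgenics without histamine and nontransgenics with it.

If your real concern is only silencing during development, skip FLP, since HisCl1 is essentially inactive without histamine. Check the CGC for an existing line and Addgene for plasmids first.

Your green LED is the better choice if you need on and off control within seconds. In that case, put GtACR1 in the same cassette and feed retinal from heat shock until testing, since retinal eaten earlier may run out before the opsin is made. Check for heating and fading inhibition over the 20 minutes.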